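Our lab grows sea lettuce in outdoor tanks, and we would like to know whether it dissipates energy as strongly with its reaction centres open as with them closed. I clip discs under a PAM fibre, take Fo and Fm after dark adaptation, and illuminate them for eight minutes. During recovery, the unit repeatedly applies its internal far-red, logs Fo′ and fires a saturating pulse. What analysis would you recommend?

First rule out an instrument effect: internal far-red may boost the measuring light, so Fo′ reads high and open-centre quenching looks too weak. Keeping your settings, record a non-living fluorescent standard with and without far-red. If its signal rises by, say, 1%, divide every far-red reading by 1.01.

Then subtract the photosystem I contribution throughout and cross-check each disc by plotting Fm/F′ − 1 against Fm/Fm′ − 1. F′ is the level just before the pulse, with centres fully reopened. The slope estimates open-centre quenching relative to closed-centre quenching, with almost no time for relaxation between paired readings.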